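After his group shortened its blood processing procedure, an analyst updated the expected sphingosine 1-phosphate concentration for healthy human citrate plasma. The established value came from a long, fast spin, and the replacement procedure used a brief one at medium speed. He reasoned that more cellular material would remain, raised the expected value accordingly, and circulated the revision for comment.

Withdraw the increase and obtain platelet counts for both procedures before choosing a direction. A large excess of S1P is expected in platelet-rich plasma, such as that left by 300 g for 15 minutes. Ten minutes at 1000–2000 g can remove most of that contribution, although some labs retain many platelets at those settings for reasons still unexplained.

The revision also overlooks the old procedure's own effect. Spinning at 2000 g or more for 20 minutes can push S1P slightly higher, possibly because crowded red cells release some. If counts verify removal in both preparations, the new value should therefore be somewhat lower, and 0.9 times the old one is a placeholder at best. If the new plasma still holds many platelets, he should transfer it to a clean tube and spin it again before freezing.

Not every laboratory finds this pattern, so he should test it on fresh draws divided between the procedures. He can then average the natural logarithms of the new-to-old ratios, exponentiate, and apply that factor and its confidence limits to the established value.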